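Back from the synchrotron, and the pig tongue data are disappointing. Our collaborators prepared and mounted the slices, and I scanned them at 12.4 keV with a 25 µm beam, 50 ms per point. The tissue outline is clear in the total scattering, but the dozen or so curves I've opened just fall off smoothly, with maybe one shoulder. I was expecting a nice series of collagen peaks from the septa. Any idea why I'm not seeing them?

My best bet is that you've been opening muscle pixels. Tongue is mostly muscle, and many septa are no wider than your beam, so a dozen curves could easily miss them. Averaging around the full ring also buries weak collagen arcs.

I'd map the fifth collagen order across the whole scan, since the third can overlap a muscle peak. Integrate over about q = 0.45 to 0.50 nm⁻¹, subtract a baseline from either side, and do this in 10 to 20° sectors, keeping the strongest for each pixel. Look for connected lines, then sum the 2D frames along a short, straight stretch. On a plot of Iq² against q, expect orders at multiples of about 0.095 nm⁻¹, with the first, third and fifth prominent in wet tissue and the sixth in dry. Check that the beamstop and mask leave these visible. The dense connective tissue just under the epithelium is your best internal control.

If that layer is blank too, preparation becomes the main suspect. Ask your collaborators exactly how the slices were fixed, embedded, cut and mounted, and whether they dried out. Drying and paraffin processing can weaken and shift the peaks, while heat can erase them, so also ask whether the carcass was scalded. Tough as collagen is, embedding in Technovit 9100 may also erase its peaks, while the muscle filament peaks survive at roughly 1.4 times their native q. Resins may differ, so if they used one, scan tissue taken just before and after embedding. A 5 to 10 µm histology section may give too little signal in 50 ms, especially on glass. The shoulder could come from fibril diameter or muscle filament packing, so it doesn't settle anything.

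If only some septa show peaks, orientation is the likely reason, since fibrils must lie nearly perpendicular to the beam. Tilting or cutting in another plane should recover others.

Next time, take unfixed slices 200 to 500 µm thick, cut in two planes and sealed with a little PBS between thin mica or Kapton windows. Bring tendon mounted the same way, and try 0.05, 0.5 and 2 s on spare areas to check signal and damage before mapping. Picrosirius red on an adjacent section will show you where to aim.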